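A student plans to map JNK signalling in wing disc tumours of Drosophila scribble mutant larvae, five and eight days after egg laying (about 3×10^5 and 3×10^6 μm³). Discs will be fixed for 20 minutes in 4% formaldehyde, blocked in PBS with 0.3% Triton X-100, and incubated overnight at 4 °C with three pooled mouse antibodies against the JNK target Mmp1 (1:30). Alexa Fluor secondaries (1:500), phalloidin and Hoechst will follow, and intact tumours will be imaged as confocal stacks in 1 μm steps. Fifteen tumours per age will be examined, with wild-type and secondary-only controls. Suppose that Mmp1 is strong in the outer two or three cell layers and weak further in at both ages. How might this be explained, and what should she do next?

A bright rim could come from the cells or from the staining, so it helps to consider the distances. Treated as spheres, these tumours have radii of roughly 40 and 90 μm, and less depth if flattened. For poor penetration to explain the pattern, antibody would have to stall after roughly 10–20 μm despite an overnight incubation. Lightly fixed disc tissue in 0.3% Triton is normally accessible well beyond that, particularly at the size of the younger tumours. Abundant antigen can slow an antibody's advance, so this is possible, but it is not the likeliest explanation. Her secondary-only control cannot test it, and Hoechst and phalloidin are too small to prove antibody access.

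Signal also fades with imaging depth, especially in the older tumours. However, that would make the far side dim as well as the centre, and would affect the other channels. A ring around a weak centre within one optical section, with interior nuclei and actin still clear, would be hard to explain that way.

The likeliest reading is that JNK activity really is higher in the outer cells at both ages. Those cells are exposed to haemolymph and attached haemocytes, which can supply the TNF-like ligand Eiger, although the pattern alone does not identify the trigger. A rim of constant thickness would also make up a smaller fraction of the tumour as it grows.

She should next confirm the pattern with a JNK reporter such as TRE-RFP, imaged by its own fluorescence, which avoids both antibody access and any movement of secreted Mmp1. She can then measure signal against distance from the surface at each age, and test the cause by removing Eiger or blocking its receptor Grindelwald or JNK itself. If the explanation is right, the rim should weaken.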